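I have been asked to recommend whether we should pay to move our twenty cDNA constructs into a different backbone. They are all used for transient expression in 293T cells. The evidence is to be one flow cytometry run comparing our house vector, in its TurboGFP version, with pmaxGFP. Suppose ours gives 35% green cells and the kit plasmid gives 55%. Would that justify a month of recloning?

The usual approach is to read the shortfall as a weak backbone, but that charges the backbone for a difference between reporters. In transiently transfected 293T cells, putting TurboGFP in place of the kit GFP lowers both brightness and percent positive. Our cDNA constructs contain neither protein, so any part of the gap due to the GFP is something recloning would never win back.

What I need first is one new plasmid: our house vector carrying the very same insert as pmaxGFP. I will transfect it alongside pmaxGFP and a nonfluorescent plasmid, with equal DNA and reagent amounts. At 48 hours I will gate on intact cells, draw the cutoff from the nonfluorescent sample, and compare the fraction positive and the mean intensity of those cells.

If the two come out about equal, the twenty constructs stay where they are. If ours still lags, I will test its promoter and intron before choosing a replacement. My recommendation today is to fund that single cloning and hold the other twenty until it has been read.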